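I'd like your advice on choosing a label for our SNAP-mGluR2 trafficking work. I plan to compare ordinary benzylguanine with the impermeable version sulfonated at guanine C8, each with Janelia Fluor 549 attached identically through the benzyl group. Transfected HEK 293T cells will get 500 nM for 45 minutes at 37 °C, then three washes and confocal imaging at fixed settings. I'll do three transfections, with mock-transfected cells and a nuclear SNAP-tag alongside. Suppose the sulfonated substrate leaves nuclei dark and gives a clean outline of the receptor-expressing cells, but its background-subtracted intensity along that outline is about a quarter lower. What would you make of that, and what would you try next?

I first wonder whether the sulfonate makes the dye dimmer. It would have to cut brightness by a quarter, but SNAP transfers the benzyl group and its dye to a cysteine and releases the guanine. The C8 sulfonate leaves with that guanine, so both substrates produce the same labelled protein. I can dismiss a photophysical difference.

Next I consider incomplete labelling. Supply is ample, since 500 nM in 1 mL is 500 pmol, against roughly a picomole of receptor or less. Ordinary substrates react at roughly 10^4 to 10^5 per molar per second, giving half-times of about two minutes or less. Reaching only 75% in 45 minutes requires about 10^3, a tenfold to hundredfold slowdown. Modifying the leaving group could slow the reaction, so this deserves a check, but a few-fold penalty would barely show at this endpoint.

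Then I ask what the outline contains. The membrane is about 5 nm thick, while a confocal image blends roughly 250 nm laterally and 700 nm axially. The permeable substrate also labels receptors in nearby endoplasmic reticulum and vesicles, which can be abundant after transient overexpression. Those need only contribute a third as much as the true surface signal to explain the gap, which is quite plausible. Subtracting mock background would not remove them.

My likeliest reading is that the sulfonated substrate is reporting the surface properly, and the ordinary one is brighter because it includes receptors just beneath it. I would choose the sulfonated label for trafficking. Next I would compare 500 nM with 2 µM, and 45 with 90 minutes, expecting a plateau. I would also apply an impermeable SNAP blocker before the ordinary substrate, expecting residual outline signal of about a quarter of its unblocked value. If the sulfonated signal instead climbs with concentration to close the gap, labelling was incomplete and I would use the higher dose.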